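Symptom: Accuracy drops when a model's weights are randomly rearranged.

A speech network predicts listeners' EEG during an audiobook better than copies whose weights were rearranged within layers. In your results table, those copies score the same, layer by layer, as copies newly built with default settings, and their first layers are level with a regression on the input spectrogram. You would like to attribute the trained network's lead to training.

That reading is sound. Rearranging trained weights overstates the effect of learning when it wipes out stimulus information that a default initialization would retain. The warning signs are scores below those of a newly built network and early layers well below a linear fit to their input. Your table shows neither. Because the two controls agree, the choice between them adds nothing to the gap for these recordings. Go ahead and report the lead as trained minus newly initialized, show the spectrogram score, and note that the rearranged copies give the same answer.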